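A barrier can make a target seem missing or unresponsive simply by keeping a reagent out. That may connect two things I have been reading. In Vibrio natriegens, supplying a cell wall component does not rescue loss of its synthesis as it does in E. coli, possibly because it stays outside.

In fish retinas, residual jelly leaves underlying neurons faintly stained, probably depressing counts. Counting more sites cannot recover them, and every retina prepared alike could repeat the error.

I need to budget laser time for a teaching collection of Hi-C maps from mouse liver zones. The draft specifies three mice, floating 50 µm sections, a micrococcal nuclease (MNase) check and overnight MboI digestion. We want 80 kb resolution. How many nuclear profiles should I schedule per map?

Any number I give assumes that the collected nuclei have been digested. MboI is my supplement or stain, and fixed tissue is my envelope or jelly. Above about 10 µm, liver digests poorly with MboI even when MNase works, perhaps through limited diffusion. I would overestimate the contacts gained per laser hour, and all three mice would share the shortfall.

So I will change the draft to 8–10 µm first. Fragility need not stop me, since liver fixed in 1% paraformaldehyde for 4 h at 17°C holds together at that thickness through an hour of 1.2% SDS at 65°C. For 80 kb I need roughly 750 diploid equivalents. At two sliced profiles each, I will schedule about 1,500 profiles per map, after a gel confirms MboI digestion.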